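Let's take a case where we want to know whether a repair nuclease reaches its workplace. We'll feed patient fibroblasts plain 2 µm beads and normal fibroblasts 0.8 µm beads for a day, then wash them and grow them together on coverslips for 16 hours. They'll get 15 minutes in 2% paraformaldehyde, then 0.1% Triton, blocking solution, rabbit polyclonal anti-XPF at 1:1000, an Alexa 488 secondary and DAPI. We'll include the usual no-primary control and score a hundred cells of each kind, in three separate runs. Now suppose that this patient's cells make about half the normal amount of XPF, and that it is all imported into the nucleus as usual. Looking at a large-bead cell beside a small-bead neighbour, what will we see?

Let's imagine we wrongly reported XPF stranded in the patient's cytoplasm, and work backwards. Our no-primary control can't see the polyclonal antibody binding other proteins, so that could give us a cytoplasmic haze. But both cells share one coverslip, one fixation and one drop of antibody, so the haze should be similar in each. To create a patient-specific signal, we'd need substantially more of some cross-reacting protein in the patient's cells, and nothing suggests that. Halving the nuclear signal could up to double the cytoplasm-to-nucleus ratio, so we should compare absolute intensities at one exposure.

Could XPF leak out during processing? Fifteen minutes in 2% paraformaldehyde before detergent generally holds nuclear proteins in place. Any escaping protein would mostly wash away, and from both cells alike.

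Could we misidentify the cells? Plain beads are easily told apart by size in transmitted light and largely stay inside cells over 16 hours. We'd need widespread exchange to blur the comparison, and we can skip the occasional cell with both sizes or none.

So we'll see green nuclei, matching the DAPI, in both cells, with the large-bead patient nucleus dimmer. It will average roughly half its neighbour's brightness, or somewhat more with background included, and individual pairs will vary. Both cytoplasms will show similarly faint staining, with no extra accumulation in the patient's cell. We'll correctly read that as less XPF, normally located.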